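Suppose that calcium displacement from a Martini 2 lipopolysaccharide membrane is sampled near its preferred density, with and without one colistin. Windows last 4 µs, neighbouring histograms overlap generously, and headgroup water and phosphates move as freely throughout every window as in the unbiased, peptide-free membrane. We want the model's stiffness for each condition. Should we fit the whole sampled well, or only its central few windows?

Poorly joined windows would ordinarily be the first concern, but the overlap disposes of that.

Outer windows are forced hardest, and forcing can alter the state of a material. In this model, calcium depletion can immobilise the sugars, ions and water, with colistin hastening the onset, so a peptide that eases displacement may seem to resist it. That distortion, however, requires some windows to be frozen. Here all retain baseline mobility, and trimming would merely discard information.

Fit the whole well, as far as it is parabolic, to F = k(ξ − ξ₀)² + c, where ξ is the calcium density and ξ₀ its preferred value. Because both membranes stay mobile, the difference in k can be read as an effect on displacement: a smaller k with colistin means that, in this model, the peptide makes calcium easier to move.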